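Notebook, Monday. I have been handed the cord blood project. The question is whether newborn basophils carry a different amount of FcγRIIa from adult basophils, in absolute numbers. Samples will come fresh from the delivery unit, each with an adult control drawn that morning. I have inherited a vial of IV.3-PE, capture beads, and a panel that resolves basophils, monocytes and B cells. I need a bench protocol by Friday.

My first thought is to saturate with IV.3 and read off the beads. But IV.3 merely prefers FcγRIIa, and at that dose I would measure about IIa + f × IIb, with f being the fraction of FcγRIIb bound. Adult basophils have very roughly ten times more IIb than IIa, so an f of just 0.1 would double my answer. An age difference in IIb could then pass for a difference in IIa. Using less antibody would only undercount.

So I need to mask FcγRIIb in every tube I count from. Checking once won't do, because the excess changes with each donor's IIb.

1. I will titrate IV.3 on cells and on beads, since either could plateau first.
2. I will wash the fresh cells and keep them on ice with azide so that receptor numbers stay put.
3. I will add Human TruStain FcX. It limits Fc-mediated sticking and should preserve detection, though it won't stop the cross-reaction.
4. I will add unlabeled 2B6 to 10 µg/mL and wait about 15 minutes. I want the aglycosylated N297Q version, whose own Fc binds these receptors poorly.
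5. With that still present, I will add saturating IV.3-PE and the panel, allow about 20 minutes, and wash cold.
6. I will stain beads at the matching concentration in every run and fit log capacity against log fluorescence.
7. I will convert both the basophil signal and its fluorescence-minus-one control, then take the difference.

Other groups have had mixed results, so I need my own evidence from a companion tube without 2B6. Blocking should take B cells almost to background and leave monocytes alone. If B cells linger, I will raise the dose. The drop on basophils estimates the error I avoided. I will also compare staining with and without Fc block.

I will report antibody-binding sites per cell, remembering that bivalent binding could put the receptor number up to twice as high.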